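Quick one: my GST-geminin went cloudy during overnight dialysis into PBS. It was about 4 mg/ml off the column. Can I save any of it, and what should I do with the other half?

You can probably save some, since cloudy preps often have plenty of protein left in solution. Keep the other half on ice in its elution buffer for now.

1. Spin the cloudy sample at top speed in a microfuge for 15 minutes at 4 °C and move the supernatant to a fresh tube.
2. Measure it by Bradford and run equivalent amounts of supernatant and pellet on a gel. The pellet is rarely worth refolding.
3. If enough is soluble, add glycerol to 10% and fresh DTT to 1 mM, snap freeze small aliquots and store them at -80 °C.

Most likely the protein was too concentrated for plain PBS, especially if dialysis removed salt or glycerol. Oxidation of the GST cysteines is next if you left out reducing agent. The lower pH may also contribute if you eluted at pH 8.

For the other half, I'd cover all three by diluting to about 1 mg/ml in 25 mM HEPES pH 7.8, 300 mM NaCl, 10% glycerol and 1 mM DTT, then exchanging into that buffer on a desalting column. Try a small sample overnight first, and compare its concentration before and after spinning. To find the cause, include samples with less salt or no DTT.

If it still precipitates, try 500 mM NaCl or 0.01% Tween 20. You can also skip the exchange and freeze it in elution buffer with glycerol, provided your assay tolerates glutathione. If repeated preps misbehave, cleave off the GST or switch to a His tag, since GST and geminin both dimerise, which can encourage aggregation.

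If this is for egg extract, check that a thawed, spun aliquot blocks replication at around 100 nM when added before the sperm, alongside a buffer control. A 1 mg/ml stock is roughly 20 µM, so you'll carry over very little salt and won't need to concentrate it again.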